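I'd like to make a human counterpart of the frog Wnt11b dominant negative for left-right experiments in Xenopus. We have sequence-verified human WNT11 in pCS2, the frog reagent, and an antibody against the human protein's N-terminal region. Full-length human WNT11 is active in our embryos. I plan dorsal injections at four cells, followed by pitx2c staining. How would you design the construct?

You needn't fear that a human ligand can't engage frog receptors, since your full-length protein is active.

The difficulty is that you are converting a working fragment into its equivalent from another species. Related proteins can respond differently to the same cut, and a few residues can change how much product accumulates, probably by affecting stability. Here the tempting choice is to copy the frog endpoint, just past a conserved cysteine. That gives a 283-residue human protein which is scarce and inhibits weakly, and you might decide that human WNT11 makes a poor tool.

A natural ending and a retained cysteine don't make an endpoint portable. Removing 12 more residues improves the human inhibitor, although it impairs the frog one. Clone stops after 271 and 283 together, plus any neighbours you can afford, with nothing appended. Inject equal mRNA doses into siblings beside full-length WNT11 and the frog reagent. Compare the human proteins with your antibody, correcting for loading, and record pitx2c as left, right, bilateral or absent. Keep the construct that accumulates well and increases absent expression, since bilateral expression points to overactivation. Expect 271 to beat 283.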